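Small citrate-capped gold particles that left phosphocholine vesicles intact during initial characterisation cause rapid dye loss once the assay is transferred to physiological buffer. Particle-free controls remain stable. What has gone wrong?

Probably nothing: the likeliest cause is salt and gold acting together. Citrate gold can bind and bend fluid phosphocholine membranes with negligible leakage in low salt, yet release dye in saline. Particle-free controls cannot reveal this joint effect.

The mechanism is unsettled. Salt may stiffen the bilayer so that binding creates defects. It also screens the repulsion between particles, which may then cluster on the membrane. Phosphate can displace citrate, and calcium or magnesium worsens aggregation.

Measure leakage with and without gold at 0, 10, 50, 100 and 150 mM NaCl, keeping pH constant and balancing osmolarity with sucrose. If release needs both, report it as salt-dependent leakage, which still matters physiologically.

Then add the gold to both media, with and without vesicles, and follow the UV-vis spectra for 30 minutes. A purple or blue colour, or increased absorbance at 600 to 700 nm, shows aggregation, though not that it causes leakage.

If the gold stays dispersed, salt may simply be increasing adsorption by screening repulsion from the slightly negative vesicles. Also check that internal and external osmolarities match, since swollen vesicles can hold dye until particles bind. Test the gold's particle-free filtrate to exclude anything soluble.

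For stable particles, coat with thiolated PEG and wash thoroughly, or try an albumin coating, although both change the surface being tested. If citrate gold is your subject, add it last with consistent mixing and report aggregation alongside leakage. Include gold in the detergent maximum because it can attenuate fluorescence.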